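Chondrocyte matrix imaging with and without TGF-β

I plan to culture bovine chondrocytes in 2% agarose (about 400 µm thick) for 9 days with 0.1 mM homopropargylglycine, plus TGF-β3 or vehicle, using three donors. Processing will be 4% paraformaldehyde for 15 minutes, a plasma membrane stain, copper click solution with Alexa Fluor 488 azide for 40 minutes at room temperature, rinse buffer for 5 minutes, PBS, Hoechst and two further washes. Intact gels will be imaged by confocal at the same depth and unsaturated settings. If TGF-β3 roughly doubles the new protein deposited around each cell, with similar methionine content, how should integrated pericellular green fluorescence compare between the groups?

Homopropargylglycine replaces methionine in new protein, so twice the deposition should give about twice the green signal. Azide retained independently of the analog could add background and shrink that ratio, but it would need to be a sizeable fraction of the signal from nine days of labeling. That is unlikely here. Azides barely react with native proteins, and Alexa Fluor 488 is hydrophilic and negatively charged, with little affinity for neutral agarose or anionic proteoglycans. Free dye diffuses out of a 400 µm gel within minutes, so your successive washes should clear it. Expect roughly twofold higher integrated pericellular fluorescence with TGF-β3 than with each donor's vehicle control, after routine background subtraction.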